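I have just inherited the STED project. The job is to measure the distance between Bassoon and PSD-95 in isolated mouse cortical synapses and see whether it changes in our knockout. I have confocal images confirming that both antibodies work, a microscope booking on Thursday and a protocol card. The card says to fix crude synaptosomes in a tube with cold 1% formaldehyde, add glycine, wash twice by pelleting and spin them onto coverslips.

My distances mean something only if both halves belonged to one synapse, so the fixative has to change. Formaldehyde clumps suspended synaptosomes even under these mild conditions, probably because its reversible reactions escape complete quenching. STED cannot tell me whether two touching particles first met in the tube.

I'll use ethylene glycol bis(succinimidyl succinate), or EGS, which makes stable amine bonds and whose leftover reactive groups glycine permanently inactivates. I'll also cut spins and waiting, since both aggregate even unfixed material.

First I'll treat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, rinse three times in water and dry them. EGS dissolves poorly in water, so I need a fresh 100 mM stock, 45.6 mg/mL, in dry DMSO.

I'll resuspend the synaptosomes in ice-cold PBS, because Tris would consume EGS, and pass them once through a 27-gauge needle. Then I'll add 20 µL of stock to 980 µL of sample, giving 2 mM. After 10 minutes, I'll quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

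The particles are negative and the glass positive, so an undisturbed hour will attach them. Two PBS rinses follow, then 10 minutes in 0.05% Triton X-100, blocking and staining.

What would convince me? The evidence for better dispersion is qualitative, so I want brightfield sizes to match those of an unfixed aliquot at equal density. I'll plate a dilution series too, and choose a loading where chance neighbors are rare. Neither check excludes existing aggregates. For those, I'll mix separately dyed aliquots before processing and look for particles carrying both colors in each genotype.

Finally, both antibodies need retesting after EGS, and I shouldn't claim that it preserves structure better, since that hasn't been shown.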